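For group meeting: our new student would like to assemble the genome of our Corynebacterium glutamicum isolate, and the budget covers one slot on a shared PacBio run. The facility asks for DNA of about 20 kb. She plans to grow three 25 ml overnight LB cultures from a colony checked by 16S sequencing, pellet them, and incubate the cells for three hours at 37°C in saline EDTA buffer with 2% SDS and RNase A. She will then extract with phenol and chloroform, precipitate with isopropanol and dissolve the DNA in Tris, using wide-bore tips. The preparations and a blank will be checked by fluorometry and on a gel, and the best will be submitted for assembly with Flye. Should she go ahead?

We should have plenty of DNA inside the cells. A 25 ml overnight culture holds a few times 10¹⁰ cells, each with at least 3.5 fg of chromosome, so each pellet contains around 100 µg, against the few micrograms the facility probably wants. Sequencing capacity looks comfortable too, since fiftyfold coverage of 3.3 Mb is only 165 Mb, and long reads should span the roughly 6 kb ribosomal operons.

But how much of that DNA will we get out? Corynebacterium has thick peptidoglycan linked to arabinogalactan and covered with mycolic acids. SDS and EDTA readily open E. coli, but neither cuts this wall, and three hours at 37°C is unlikely to compensate. We risk spinning most of the genomes away inside unbroken cells at the phenol step. We can only guess the fraction released, but one percent would give about a microgram before extraction losses, and it might come disproportionately from dead cells with degraded DNA. All three preparations would share that weakness, so choosing the best would not help. Fluorometry would protect our slot, but only by sending her back to the start.

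Should we worry about shearing? Gentle phenol extraction with wide-bore tips usually leaves fragments well above 20 kb, so that seems unlikely, provided we don't resort to bead beating. RNase A may work poorly in 2% SDS, but a DNA-specific dye will largely ignore leftover RNA, and the gel will reveal it. A contaminant is also unlikely from a 16S-checked colony.

So she should go ahead once the lysis is changed. We would have her resuspend each pellet in Tris-EDTA with 20 mg/ml lysozyme and the RNase A for two hours at 37°C, and only then add the SDS, with 0.2 mg/ml proteinase K, for an hour at 55°C. The suspension should turn viscous, and the rest can follow as she planned.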